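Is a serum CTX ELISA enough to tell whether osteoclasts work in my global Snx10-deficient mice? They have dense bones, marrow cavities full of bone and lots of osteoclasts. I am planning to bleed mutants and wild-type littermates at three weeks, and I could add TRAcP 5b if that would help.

No. In these mice CTX can be about 2.5 times normal even though the osteoclasts barely resorb mineral in culture. A TRAcP 5b ratio might fool you too, since experience in culture is that Snx10 silencing also reduces TRAP secretion.

Differentiate equal numbers of spleen precursors from about six mice per genotype on bone slices, then compare pit volume per osteoclast. Redo it if wild-type cells barely dig. The methods' diagnostic accuracy hasn't been compared, but culture can catch what serum misses. If mutant osteoclasts resorb poorly, call them defective whatever the ELISA says.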